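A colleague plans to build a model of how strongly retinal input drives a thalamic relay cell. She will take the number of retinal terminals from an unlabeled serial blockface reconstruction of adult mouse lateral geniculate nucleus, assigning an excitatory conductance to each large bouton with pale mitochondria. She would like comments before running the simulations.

A model built this way could treat inhibitory terminals as retinal excitation. In such material, boutons from interneuron dendrites overlap retinal ones in size, and some contain pale mitochondria, so appearance cannot settle their origin.

Because findings vary among laboratories, she should check her own reconstruction. She needs to inspect each pale bouton, small ones included, through all its sections and tally those that receive synapses as well as make them. I recommend dropping these from the retinal input and running the model on the remainder, described as putatively retinal.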